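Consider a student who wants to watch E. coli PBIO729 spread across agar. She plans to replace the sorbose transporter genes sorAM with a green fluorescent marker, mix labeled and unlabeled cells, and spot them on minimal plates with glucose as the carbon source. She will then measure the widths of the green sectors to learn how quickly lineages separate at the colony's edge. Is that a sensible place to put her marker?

Some of you will want to send her to a different gene. You remember that this strain still grows on 1% sorbose without sorAM, and that to stop it you delete the reductase gene, sorE. You may also remember the price, which is that sorbose then inhibits the mutant. All of that matters when a conclusion rests on the cells being unable to use sorbose.

Now look at her plates. They contain glucose and no sorbose. She needs a place in the chromosome to put a label, and nothing in her argument requires the sorbose pathway to be blocked. Whether these cells could feed on an absent sugar has no bearing on the width of a sector, and moving the marker into sorE would gain her nothing.

So she should do what anyone does with a new label: verify the insertion, make sure that the signal is bright and stable, and compare growth with the parent on glucose to detect any cost of expression. Her marker goes into sorAM.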